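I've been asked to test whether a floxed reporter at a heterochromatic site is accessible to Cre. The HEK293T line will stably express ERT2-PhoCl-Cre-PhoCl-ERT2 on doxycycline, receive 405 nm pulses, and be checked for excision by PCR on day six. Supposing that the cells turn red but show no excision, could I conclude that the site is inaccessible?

I would be inferring an active enzyme from a signal upstream of two necessary cuts. When each cut is inefficient, few molecules get both, however convincing the signal looks.

My red cells could therefore contain almost no free Cre, and I'd blame chromatin unjustly. This layout can photoconvert without recombining. Double cleavage is only a suspected reason, with Cre truncation another, but either way the negative would tell me nothing about access.

I'll use full-length Cre, free at its N-terminus, followed by a single PhoCl and tandem ERT2 domains that leave together. To restrain leak, I'll titrate a 24-hour doxycycline pulse from 2-10 nM, then wash and illuminate promptly. I'll include doxycycline-only cells, and require an accessible reporter to switch before interpreting a negative.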